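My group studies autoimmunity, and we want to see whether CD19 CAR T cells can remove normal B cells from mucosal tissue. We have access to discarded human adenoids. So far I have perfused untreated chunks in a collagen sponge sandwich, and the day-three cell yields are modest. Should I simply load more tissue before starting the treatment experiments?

Count the cells in your spent medium first. Sponges allow lymphocytes to leak out of lymphoid tissue and give poorer viability, and extra tissue fixes neither problem.

Switch to a sponge-free plug of 0.5% agarose, using 300 µL at 40 °C for four 3 mm chunks. When it has set, perfuse with 10 mL of medium, moving 3 mL back and forth at 1 mL/min with five-second stops.

A day later, add CFSE-labeled CAR T cells to the liquid, at a dose equal to total tissue cells times the measured B cell fraction. The plug can stay whole. Contrary to what its pore size implies, small numbers of CAR T cells find their way into embedded tissue, and B cell loss is detectable after two more days. Assess that loss against matched chunks given untransduced cells, and look for entry in sections.

Experience is confined to a small amount of tonsil and lymph node work, and tonsil is the less durable of the two. Check your adenoids' day-three viability against fresh material from the same donor.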